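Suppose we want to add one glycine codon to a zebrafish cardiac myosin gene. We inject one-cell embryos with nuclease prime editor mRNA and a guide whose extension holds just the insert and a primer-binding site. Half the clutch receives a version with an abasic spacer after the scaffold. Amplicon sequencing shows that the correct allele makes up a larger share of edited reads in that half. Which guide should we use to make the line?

These reads arise because the editor cuts both strands, writes the codon onto one end, and leaves end joining to close the break, often imprecisely. Sometimes it also copies scaffold. The spacer suppresses that copying, but in embryos, unlike cultured human cells, exact alleles do not detectably replace the lost products. Your fraction can rise simply because its denominator shrinks.

So order a third guide, a pegRNA with a homology arm, and expect several times more exact insertions. Annealing of the arm probably sets the second junction. After the scaffold, put about 13 nt of homology template, the reverse complement of the codon, and a 10–13 nt primer-binding site. The template and binding site are reverse complements of the PAM-containing strand just downstream and upstream of the cut, respectively.

Inject it as an end-protected synthetic guide, incubate at 32°C, and sequence about ten embryos individually. Choose by yield, meaning exact reads divided by all reads. Few loci have been tested, and a modest spacer benefit remains possible, so score your first two guides that way too.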